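A spacecraft's dust analyser is meant to reveal what ice grains are made of. Analysts recognise salty grains partly by a sodium line, which one recording mode omits. Chloride-rich grains remain identifiable by other peaks, but phosphate-rich grains probably drop out of the class, making them seem scarcer than they are.

A variant filter is meant to find why a cell line fails when warmed. Keeping only amino acid substitutions in essential genes catches the classic cases. It also discards the complete loss of a gene needed only in the heat. Each rule risks losing one true class that does not always show the expected evidence.

Exercise.

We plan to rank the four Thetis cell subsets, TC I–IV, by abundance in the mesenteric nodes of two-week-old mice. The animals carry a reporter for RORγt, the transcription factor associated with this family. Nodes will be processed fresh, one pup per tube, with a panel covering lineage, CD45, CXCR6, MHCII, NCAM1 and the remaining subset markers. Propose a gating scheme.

Solution. Defining a family by one trait and then dividing it is fair only if every branch shows that trait well enough. Here the reporter corresponds to the sodium line or the variant filter. TC I, with the least RORγt, correspond to the phosphate grains or the lost gene. They alone would shrink substantially, and could fall in the ranking.

The size of the loss has to be learned from these cells: 40–50% of TC I are reporter-negative, and most of those escape RORγt fate mapping as well. Use two routes from the live CD45+, lineage-negative, CXCR6− gate. Count all MHCII-high, NCAM1+ cells as TC I, ignoring the reporter. Then identify TC II–IV among the remaining cells with the conventional RORγt+ MHCII+ gate, and rank those four counts.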